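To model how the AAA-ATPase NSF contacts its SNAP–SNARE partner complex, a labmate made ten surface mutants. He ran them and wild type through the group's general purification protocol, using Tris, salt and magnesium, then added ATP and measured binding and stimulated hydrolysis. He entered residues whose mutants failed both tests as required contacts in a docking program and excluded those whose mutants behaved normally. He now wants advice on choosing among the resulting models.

Model selection should wait, because both residue lists depend on proteins isolated without nucleotide. That treatment can disable binding in an otherwise competent mutant or disguise an abnormal one. Brief exposure to ATP may leave this intact, and both tests would inherit it.

He should regrow the entire set, including wild type, and split each batch before lysis. One half needs 1 mM ADP at every purification stage, while the other follows the same recipe without it. Since the supporting evidence covers only one enzyme, he should pilot a subset first.

After recording dye-based concentrations and yields, he should balance assay ADP, taking carryover as stock concentration divided by fold dilution. He then needs basal and partner-saturated rates, their ratio, and binding and dissociation at matched ATP. Comparisons should use like-treated wild type and independent batches.

A residue should cease to be a required contact if its mutant binds after either purification. Defects present under both conditions make better candidate restraints, once folding and assembly are checked. He can then redock and report both datasets.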